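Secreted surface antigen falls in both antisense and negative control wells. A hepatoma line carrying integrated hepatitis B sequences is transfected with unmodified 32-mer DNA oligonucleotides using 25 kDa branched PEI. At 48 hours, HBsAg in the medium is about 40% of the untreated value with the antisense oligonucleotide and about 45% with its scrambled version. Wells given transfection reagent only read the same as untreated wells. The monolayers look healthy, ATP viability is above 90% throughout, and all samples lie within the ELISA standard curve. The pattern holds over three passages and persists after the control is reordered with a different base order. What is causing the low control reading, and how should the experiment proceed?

The likeliest cause is a sequence-independent effect of the complexes. Branched PEI carrying DNA of this length can roughly halve secreted HBsAg in healthy cells, though the mechanism is unsettled. Neither component does this alone, so reagent-only wells miss it. Two scrambles make accidental targeting unlikely, and 40% versus 45% (about 11% specific knockdown) shows no convincing antisense activity.

First, change the carrier, since lowering the dose may not help. Titrate both oligonucleotides from 10 to 100 nM using a lipid reagent, confirming uptake with a fluorescent oligonucleotide. Calculate knockdown against the dose-matched scramble, which should now read near untreated. If they remain indistinguishable, switch to 16 to 20-mer gapmers, since unmodified DNA degrades quickly. Include chemistry-matched controls and a validated HBV siRNA.

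To exclude assay interference, spike complexes into untreated conditioned medium and repeat the ELISA. Also measure intracellular HBsAg, HBV RNA and secreted albumin. The PEI effect should leave the first two unchanged, whereas true knockdown should lower RNA. Lower albumin suggests a general cellular effect that ATP misses.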